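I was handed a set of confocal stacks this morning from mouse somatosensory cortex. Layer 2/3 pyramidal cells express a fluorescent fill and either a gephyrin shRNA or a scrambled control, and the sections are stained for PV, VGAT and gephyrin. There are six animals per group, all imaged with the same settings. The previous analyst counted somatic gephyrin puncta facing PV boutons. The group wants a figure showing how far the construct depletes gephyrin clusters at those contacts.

I will count the gephyrin puncta facing PV boutons with one detection threshold for both groups, just as the previous analyst did. I will work blind to construct, inspect every plane, normalise to somatic surface area and compare animal means. I will record punctum intensity as well.

I did pause over that rule, because it causes trouble when gephyrin stands in for synapse number. A fair share of real somatic inhibitory synapses, perhaps a fifth to a third, have none detectable, so lost scaffold can pass for lost connections. Reports on that share are mixed, and for a synapse count I would check it in our tissue with receptor staining.

Here, however, the requested quantity is gephyrin clustering itself. A contact whose cluster falls below detection is exactly what should lower my number. I need no additional receptor channel, and the existing stacks are sufficient.

I will confirm that neighbouring untransduced cells stain similarly across groups, label the axis "gephyrin clusters at PV contacts per µm²", and run the analysis.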